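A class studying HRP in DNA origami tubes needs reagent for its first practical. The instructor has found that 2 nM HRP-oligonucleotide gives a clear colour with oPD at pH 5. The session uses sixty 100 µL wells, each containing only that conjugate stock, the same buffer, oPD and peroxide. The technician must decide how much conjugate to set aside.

Ordinary dilution arithmetic is sufficient: 2 nM × 100 µL × 60 / 1000 gives 12 pmol, plus a pipetting allowance.

An activity correction becomes necessary when HRP is housed in origami and dosed by DNA absorbance, because empty structures are counted and confinement may change turnover. Evidence there is mixed, with large losses and gains both possible, so such preparations need checking against free conjugate. These wells, however, contain the free conjugate itself under established conditions. Set aside about 15 pmol and run the practical as planned.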